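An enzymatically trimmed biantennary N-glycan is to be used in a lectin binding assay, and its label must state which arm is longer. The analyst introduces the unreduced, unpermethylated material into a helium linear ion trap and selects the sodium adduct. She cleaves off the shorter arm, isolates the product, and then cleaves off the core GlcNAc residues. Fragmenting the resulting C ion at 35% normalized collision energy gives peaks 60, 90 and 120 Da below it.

Establish which cleavage came last, because that fixes the reference pattern. When the last cleavage removes the 3-arm from a 3,6-branched mannose, the surviving 1→6 linkage gives 60, 90 and 120 Da losses near 4:6:1, and the leading 90 Da loss can mislead. Here the core came off last. That effect is absent, and the ordinary reading follows in five steps.

1. Identify the ring being measured. Cross-ring cleavage of a sodiated glycan occurs mainly at its reducing sugar. Removing the core puts the branching mannose in that position. With the shorter arm already gone, its only attached chain is the longer arm.

2. Connect the peaks to the linkage. Losses of 60, 90 and 120 Da carry away two, three and four carbons of that mannose. The position of the attached arm governs which losses are favored, so their intensities report that position. Measure them and call them I60, I90 and I120.

3. Write down the two expectations. These are empirical values. An ordinary 1→6 linkage gives 5 : 3.5±1 : 1±0.5. A 1→3 linkage gives an I90 at least five times both I60 and I120.

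4. Divide by I60 to remove the dependence on total signal. For 1→6, R = I90/I60 = (3.5±1)/5, or about 0.5 to 0.9, and I120/I60 is about 0.1 to 0.3. For 1→3, both R and I90/I120 are at least 5.

5. Assign the arm. Values in the first pair of ranges indicate a longer 6-arm, and fivefold dominance indicates a longer 3-arm. Since signals from coisolated isomers add, an R above about 0.9 but below 5 suggests a mixture.

The analyst can thus label the material from the usual references without any adjustment. The tolerances are too broad to rule out a minor isomer. The reference values also come from a single instrument, so a known standard should confirm them on hers.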